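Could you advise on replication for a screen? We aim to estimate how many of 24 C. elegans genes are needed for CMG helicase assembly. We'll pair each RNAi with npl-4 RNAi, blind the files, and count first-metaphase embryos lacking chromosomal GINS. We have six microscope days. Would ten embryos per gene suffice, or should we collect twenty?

Both designs sample only after the step you care about has finished, and replication cannot recover evidence that has already gone. Small injected clots can clear from rat brains within a day, so examining more rats tomorrow won't show where they lodged today.

Likewise, GINS recruited in S phase can be missing by metaphase when activation fails, as after SLD-2 depletion, possibly through instability of inactive CMG. Your count risks being too high at either sample size.

Since mitotic loss cannot identify assembly genes, spend those days filming from the end of meiosis II, without npl-4 RNAi. Among embryos with prolonged condensation, score absent GINS as failed assembly, provided licensing and nuclear GINS are normal, and persistent GINS as suspected activation failure. Start with untreated, cdc-45 RNAi and mcm-10 deletion controls, and let their scatter set your numbers.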